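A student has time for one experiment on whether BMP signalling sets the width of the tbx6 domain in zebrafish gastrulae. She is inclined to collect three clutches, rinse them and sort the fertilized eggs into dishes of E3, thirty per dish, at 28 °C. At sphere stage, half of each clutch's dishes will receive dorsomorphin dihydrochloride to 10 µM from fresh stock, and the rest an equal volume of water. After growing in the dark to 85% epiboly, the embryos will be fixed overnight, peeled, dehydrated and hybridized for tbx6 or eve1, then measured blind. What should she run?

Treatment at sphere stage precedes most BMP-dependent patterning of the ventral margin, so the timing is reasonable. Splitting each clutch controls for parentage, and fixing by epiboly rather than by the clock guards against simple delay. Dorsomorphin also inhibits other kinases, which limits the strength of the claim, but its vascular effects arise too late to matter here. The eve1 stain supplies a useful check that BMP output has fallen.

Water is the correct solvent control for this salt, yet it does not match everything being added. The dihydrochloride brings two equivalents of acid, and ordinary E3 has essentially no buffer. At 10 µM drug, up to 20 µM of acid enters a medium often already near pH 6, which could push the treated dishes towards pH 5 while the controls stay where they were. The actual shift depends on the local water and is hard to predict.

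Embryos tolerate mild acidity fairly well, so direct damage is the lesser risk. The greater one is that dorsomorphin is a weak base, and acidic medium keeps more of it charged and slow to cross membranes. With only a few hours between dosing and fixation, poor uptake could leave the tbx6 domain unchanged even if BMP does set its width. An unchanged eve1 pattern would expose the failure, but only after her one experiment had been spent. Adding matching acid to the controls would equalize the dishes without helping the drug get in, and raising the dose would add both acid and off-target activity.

Buffer would take care of the acid, but it is worth following the drug the rest of the way to its target. What else must it cross? Since peeling comes after fixation, it has to get through the chorion first. One would expect so small a molecule to manage that, and only experimental testing of this salt suggests otherwise. At 10 µM, embryos in their chorions tend to be far less dorsalized than dechorionated ones. The evidence is limited and poor penetration is just a likely explanation, but she cannot afford to risk a false negative.

She should dechorionate all the experimental embryos, controls included, before sphere stage, and keep them in thinly agarose-coated dishes of E3 with 10 mM HEPES at pH 7.4. She should then give 10 µM drug or water and proceed as planned. One extra treated dish left intact would show, through its eve1 pattern, whether the chorion mattered. Her conclusion about tbx6 should rest on the dechorionated groups.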